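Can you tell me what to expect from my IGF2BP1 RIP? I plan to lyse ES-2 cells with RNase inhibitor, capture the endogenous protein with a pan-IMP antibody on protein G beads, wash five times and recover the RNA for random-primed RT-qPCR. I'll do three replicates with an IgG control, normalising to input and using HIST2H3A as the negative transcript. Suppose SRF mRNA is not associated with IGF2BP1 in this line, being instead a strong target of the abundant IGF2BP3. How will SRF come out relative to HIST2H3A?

Let's follow an SRF message from the cell to the Ct value. In our scenario it starts out bound to IGF2BP3, which is abundant, and the RNase inhibitor helps keep it intact through lysis. Then we add the antibody. IMP1, IMP2 and IMP3 are the three IGF2BP paralogues, and a pan-IMP antibody recognises all of them. So IGF2BP3 goes onto the protein G beads alongside IGF2BP1, carrying SRF with it.

Could we lose SRF during the five washes? Without crosslinking we will lose some, but we would have to lose nearly all of it to reach background. IGF2BP3 holds strong targets through multiple RNA-binding domains, much as IGF2BP1 does, so washes that preserve the complexes we want should preserve these too. Once we extract the RNA, all information about which protein carried it is gone. Random priming copies both SRF and the non-polyadenylated HIST2H3A message, so our negative transcript remains measurable.

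Now we do the arithmetic. Dividing by input corrects for transcript abundance, while IgG and HIST2H3A show nonspecific carryover. None of these subtracts the SRF signal, because it comes from real, specific antibody capture of another paralogue. Even a blot showing IGF2BP1 in the precipitate would look reassuring.

We should therefore expect SRF to be clearly enriched over HIST2H3A and over IgG, plausibly severalfold or more as a rough estimate, looking just like an IGF2BP1 target even though it isn't one. This experiment supports only association with the IGF2BP family. To assign it to IGF2BP1, we need a validated paralogue-specific antibody, with the precipitate checked for IGF2BP3 and ideally an IGF2BP1 knockout control. Under your assumption, SRF should fall to near background with that antibody, while its pan-IMP enrichment would persist in the knockout.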